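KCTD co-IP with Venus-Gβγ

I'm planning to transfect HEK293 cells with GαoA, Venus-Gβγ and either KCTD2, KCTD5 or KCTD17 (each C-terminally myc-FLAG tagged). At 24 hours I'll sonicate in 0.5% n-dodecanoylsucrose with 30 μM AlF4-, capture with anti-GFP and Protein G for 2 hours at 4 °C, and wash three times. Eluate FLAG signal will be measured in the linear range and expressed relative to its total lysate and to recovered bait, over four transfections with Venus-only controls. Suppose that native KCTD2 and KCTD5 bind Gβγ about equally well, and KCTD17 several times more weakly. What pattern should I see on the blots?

Aluminium fluoride favours release of Gβγ from GαoA, and anti-GFP then recovers Venus-Gβγ with its bound KCTD. The question is whether the tagged proteins will preserve the native ranking.

Tag position deserves consideration because the C-terminal regions of these KCTDs contribute to Gβγ binding. To change the pattern, however, the tag would have to weaken one paralogue several-fold relative to the others. Myc-FLAG is short and flexible, and it follows tails that extend beyond the folded C-terminal domains, so strong selective obstruction is unlikely. Moderate effects on expression are largely handled by normalizing to total lysate.

Mixed oligomers with endogenous KCTD2 or KCTD5 could also carry some tagged KCTD17 onto the beads. Erasing a several-fold difference would require endogenous subunits in amounts approaching those of the transfected protein. With transient overexpression, a slight narrowing of the gap is more plausible.

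The blots should therefore show strong, roughly comparable FLAG bands in the KCTD2 and KCTD5 eluates and a clearly fainter KCTD17 band, given similar inputs. All three should appear in total lysates at roughly 30–40 kDa, bait recovery should be similar across the Venus-Gβγ lanes, and Venus-only eluates should show little or no FLAG. After normalization, KCTD2 and KCTD5 should be about equal and KCTD17 several-fold lower, although the exact ratio need not match the affinity ratio because recovery also depends on dissociation during washing.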